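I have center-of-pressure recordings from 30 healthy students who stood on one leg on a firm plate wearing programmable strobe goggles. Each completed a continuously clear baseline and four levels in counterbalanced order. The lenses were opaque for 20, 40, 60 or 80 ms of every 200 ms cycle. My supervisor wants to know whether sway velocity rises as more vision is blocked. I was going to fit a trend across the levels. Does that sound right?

Fit the trend you proposed, using the fraction of time blocked as a numerical predictor. Dividing each opaque duration by the cycle length gives 0.1, 0.2, 0.3 and 0.4.

Such a trend can mislead when goggles hold the clear period constant and stretch the opaque one, because the flicker then slows as occlusion grows. Your cycle always lasts 200 ms, so all four levels run at 5 Hz and form an ordered series of occlusion.

Express each student's velocity as 100 × (level − baseline) / baseline. Fit a mixed model with occluded fraction and trial position as fixed effects, a random intercept for student, and a random slope if the data support one. Use the clear trial only as the reference, since it has no flicker. Plot the level means and residuals as you would for any regression, and allow curvature if a line fits poorly.

Report the slope per ten percentage points of occlusion with its confidence interval. That answers your supervisor's question for this range at 5 Hz.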